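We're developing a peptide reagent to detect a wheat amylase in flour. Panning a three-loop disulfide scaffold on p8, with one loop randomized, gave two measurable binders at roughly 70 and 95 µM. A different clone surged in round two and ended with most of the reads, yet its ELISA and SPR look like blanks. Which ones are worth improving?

Take the dominant clone along with your 70 µM binder. Multivalent panning can enrich binding below both assays' limits, and a weaker starter may improve further, though how often is unknown.

Check whether a confirmed peptide competes with its phage. Then pan pooled single-position NNK variants of every non-cysteine residue with and without amylase, abandoning the clone if recovery and preferences match. Otherwise, fix its selected loop and fully randomize the other two separately. Do this on p8, where avidity retains weak binders, and move to p3 only after improvement.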